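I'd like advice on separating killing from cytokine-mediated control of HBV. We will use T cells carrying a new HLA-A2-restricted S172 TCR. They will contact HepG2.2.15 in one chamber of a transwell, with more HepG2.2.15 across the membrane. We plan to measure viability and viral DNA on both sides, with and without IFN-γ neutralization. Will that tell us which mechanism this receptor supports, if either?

It will only if the contacted cells trigger your T cells, so establish that first. HepG2.2.15 fails to activate T cells bearing certain S172 TCRs. You could see neither mechanism and conclude that the receptor is useless, although in at least one case such a receptor kills infected HLA-A2-expressing HepaRG.

Before setting up transwells, try a small direct co-culture panel spanning different cell types and envelope levels. Use HepG2.2.15, a HepG2 line making more envelope, and HLA-A2 HeLa transfected with S, each with an antigen-negative partner. Don't let an S20 or C18 control stand in for this, because CD8 cells with those specificities kill HepG2.2.15 while some S172 cells ignore it.

Read both lysis and IFN-γ. The envelope-rich line can be killed while eliciting little IFN-γ, which could make you underrate the cytokine route. A HeLa response justifies keeping the receptor, but your question concerns liver cells, so follow it up on infected HLA-A2 HepaRG. Then put a liver-derived target that demonstrably activates your cells in the contact chamber.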